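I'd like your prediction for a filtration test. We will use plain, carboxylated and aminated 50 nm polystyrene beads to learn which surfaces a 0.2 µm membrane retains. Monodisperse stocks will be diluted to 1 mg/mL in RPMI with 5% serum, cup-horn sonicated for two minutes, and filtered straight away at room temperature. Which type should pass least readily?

Your tracers differ, but their preparation doesn't, and a condition harmless to some candidates can create a failing in another. Certain fly mutants cannot strengthen their nerve signals in low-calcium saline, yet do so at natural calcium levels, while normal flies manage in either.

Sonication is your low calcium, although the resemblance is only a pattern and neither effect is explained. I'd expect the aminated beads to pass least, and you could mistake sieving of clumps for adhesion to the membrane.

Sonicating aggregates those beads in this medium while leaving the other two dispersed. Don't assume that serum alone does it, because vortexed ones start mostly single despite being nearly neutral. Size an unsonicated aliquot beside a sonicated one. If only the latter broadens, omit sonication for that type and filter it freshly vortexed.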